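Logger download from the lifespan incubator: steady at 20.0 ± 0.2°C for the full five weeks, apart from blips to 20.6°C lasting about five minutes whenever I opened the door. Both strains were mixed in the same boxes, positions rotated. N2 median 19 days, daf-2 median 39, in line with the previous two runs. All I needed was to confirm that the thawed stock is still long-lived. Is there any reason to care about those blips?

No. A five-minute rise of 0.6°C is normal when the door opens, and the agar will have warmed even less than the air. Both strains shared the same conditions, and daf-2 lived about twice as long as N2, matching your earlier runs. Your thawed stock is still long-lived, so go ahead and use it.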